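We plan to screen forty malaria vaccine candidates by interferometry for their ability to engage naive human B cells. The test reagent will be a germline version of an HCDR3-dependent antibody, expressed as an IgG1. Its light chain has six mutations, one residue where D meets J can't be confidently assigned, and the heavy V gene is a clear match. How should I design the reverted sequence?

Think hardest about the unassigned residue, because there you are asking one person's molecule to speak for everybody's. When a feature is generated afresh in each individual, partly by chance, even a perfect account of one instance needn't describe the typical one.

Your donor trimmed and filled that junction once, and each vaccinee will do it independently. Their commonest residue may be neither the mature one nor the one D encodes. Keeping the mature one may favour binding, so that you advance candidates that few real precursors recognise. The evidence comes from a single position in an HIV antibody, so for yours this is a suspicion, which a count and a binding comparison can test.

Let unexposed people's repertoires choose the residue. Revert the clearly templated positions, then search deep heavy-chain data from several malaria-naive donors with a pattern running from the D motif to the end of HCDR3. Preserve the spacing and put a wildcard at the doubtful site. Count each clonotype once per donor, and build your screening antibody with the most frequent amino acid, even if it binds worse.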